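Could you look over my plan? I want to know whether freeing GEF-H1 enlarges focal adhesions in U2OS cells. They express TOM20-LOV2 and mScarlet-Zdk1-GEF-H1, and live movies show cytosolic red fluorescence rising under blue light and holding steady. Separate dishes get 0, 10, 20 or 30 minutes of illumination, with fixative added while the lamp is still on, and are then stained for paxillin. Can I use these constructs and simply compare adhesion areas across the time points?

Data like yours arise when blue light makes LOV2 let go of Zdk1, allowing GEF-H1 to spread through the cytosol and signal until fixation. The plain TOM20-LOV2 anchor handles that release well. Its tendency to aggregate becomes a problem when an experiment needs the cargo recaptured in darkness, because cytosolic levels can stay high long after LOV2 has reverted. Your illuminated dishes are fixed under the lamp, so no measurement depends on recapture. Keep your constructs and make the comparison you planned.

1. Handle dishes under red light beforehand, and fix the zero-minute dish that way, so that it represents unreleased cargo.
2. Use the blue intensity that gave steady release in your movies.
3. Illuminate control cells carrying the anchor and mScarlet-Zdk1 without GEF-H1 to reveal any effects of light itself.
4. Stain and image all dishes identically, choosing cells with similar expression.
5. Segment paxillin with one rule, calculate mean adhesion area per cell, and compare time points using independent experiments as replicates.

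Growth beyond that in the controls supports an effect of released GEF-H1.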